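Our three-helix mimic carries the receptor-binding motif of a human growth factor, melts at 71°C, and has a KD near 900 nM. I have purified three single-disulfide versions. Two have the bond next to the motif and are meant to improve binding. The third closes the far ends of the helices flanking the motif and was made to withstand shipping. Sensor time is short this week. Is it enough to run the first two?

Run the shipping variant too, because it could be your best binder. Even a bundle melting at 71°C can have misaligned helices, and fastening their far ends may move the motif into place. The gain can exceed tenfold and surpass that from nearby bonds, although evidence is too sparse to predict a winner. Confirm that all three are monomers, scout them beside the parent from 5 nM to 50 µM, and then run twofold dilutions around each KD. Allow for slow dissociation, and select on affinity and off-rate.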